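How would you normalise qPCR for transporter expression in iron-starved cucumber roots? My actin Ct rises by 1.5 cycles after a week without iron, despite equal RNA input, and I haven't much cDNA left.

I'd normalise to the geometric mean of two or three references shown to be stable in your roots, and leave actin out for now. A 1.5 cycle shift is nearly threefold, enough to make an unchanged transporter look induced. Actin may really be responding, since iron starvation remodels roots, but poorer RNA or reverse transcription could look the same.

To separate these with little cDNA:

1. Reserve enough for your targets, then dilute an aliquot about tenfold. Abundant references should amplify well from 2 µl in a 10 µl reaction.

2. Try CACS, TIP41, F-box and EF1α, using published cucumber primers. Check for single melt peaks and 90 to 110% efficiency using spare cucumber cDNA. Avoid GAPDH, because glycolysis responds to iron deficiency.

3. Run the candidates and actin in duplicate on three control and three starved biological replicates, all on one plate. This takes only about 2 µl of each original cDNA.

4. Compare raw Cts between treatments. If only actin moves, replace it with candidates that differ by less than about half a cycle, using NormFinder to help rank them. If everything rises together, suspect the samples.

5. For a shared rise, test a further fivefold dilution, which should add about 2.3 cycles. A clearly smaller increase suggests inhibitors, so dilute more or clean up the RNA. Otherwise, check RNA integrity and measure its concentration by fluorescence before remaking cDNA.

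6. With stable references chosen, subtract their mean Ct from each target Ct, which is equivalent to geometric averaging when efficiencies are near 100%. Do statistics on these ΔCt values, then report fold changes.

If you can't afford the screen, run CACS and TIP41 beside your targets and check that both hold steady. Should nothing prove stable, report expression per unit of input RNA and trust only large changes. Try to save a little for FRO1 or IRT1 too, since their induction confirms the deficiency response.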